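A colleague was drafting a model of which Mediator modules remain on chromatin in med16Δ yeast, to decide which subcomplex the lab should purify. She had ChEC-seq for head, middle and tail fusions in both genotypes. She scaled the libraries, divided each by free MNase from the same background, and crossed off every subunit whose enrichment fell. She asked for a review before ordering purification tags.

Hold the order, because every mutant score shares a denominator that the deletion may have changed. Free MNase can be expressed more strongly or cut more readily in a Mediator mutant, even at equal sequencing depth. A doubled control would make a fully retained module appear half gone.

Blot the fusions and free enzyme, and compare the scaled control tracks. If the genotypes differ, rescore within each library as E = log2(U/T). Here U covers the 500 bp upstream of the start site and T the 500 bp centered on that gene's transcription end, in counts per million averaged over consistent replicates. Gene ends receive the same digestion and should be open but free of Mediator. They are unsuitable if bound or selectively altered by the deletion.

Rebuild the model from mutant-minus-wild-type E across predefined gene sets. Score free MNase on its own, expecting low, steady values, and discount any fusion shift that it matches. Weak cutters and less abundant fusions may remain unresolved. This scoring has had little validation, so confirm the deciding subunits by ChIP.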